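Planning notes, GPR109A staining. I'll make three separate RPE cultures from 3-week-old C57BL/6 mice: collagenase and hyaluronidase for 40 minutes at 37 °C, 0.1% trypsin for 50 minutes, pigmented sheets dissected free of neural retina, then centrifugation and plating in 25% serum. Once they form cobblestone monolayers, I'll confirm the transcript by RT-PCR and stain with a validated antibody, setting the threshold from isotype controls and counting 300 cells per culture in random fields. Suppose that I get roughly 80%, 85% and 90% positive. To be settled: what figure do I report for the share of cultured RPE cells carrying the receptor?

The fraction depends on which cells enter the denominator and on what sets the positive threshold. Müller glia or neurons carried over from the retina would be counted as RPE, and RT-PCR would not distinguish them. However, the starting material is pigmented sheets dissected free of retina, neurons persist poorly under these conditions, and substantial glial growth would disrupt the cobblestone pattern. Even 5% contamination with entirely negative cells would only move the true RPE figure from 85% to about 89%, while entirely positive contaminants would move it to about 84%. Contaminants would have to be conspicuously abundant to change the conclusion.

The threshold is the other consideration. Isotype controls from the same cultures share their pigment, autofluorescence and handling, so those backgrounds should largely cancel at matched antibody concentrations and settings. Cross-reactivity would not cancel, but the antibody is validated. Melanin could hide a few weakly stained cells, making the count slightly conservative, though a thin monolayer leaves little scope for a large loss.

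The figure to report is about 85% of cultured RPE cells with detectable GPR109A immunoreactivity, with a standard deviation of 5 percentage points and a range of 80 to 90%, from three independent cultures of 300 counted cells each.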